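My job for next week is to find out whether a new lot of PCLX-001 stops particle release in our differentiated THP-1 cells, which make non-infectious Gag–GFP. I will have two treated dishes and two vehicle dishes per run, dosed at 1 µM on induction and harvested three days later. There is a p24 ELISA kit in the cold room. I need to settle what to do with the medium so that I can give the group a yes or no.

The usual move would be to run the medium on the ELISA and look for a drop, but that would make me reject a good lot. In these cells, active drug pushes supernatant p24 up about threefold while particles fall below detection. The kit cannot tell a particle from loose antigen. Unassembled Gag getting out of the cells is the likely explanation, and I need not settle how it escapes to do this job.

So I have to isolate the particles. I will clear the medium for 10 minutes at 3,000 g, then send it through 20% sucrose for an hour at 4°C and 35,000 rpm in the SW 55 Ti. Each pellet goes into 100 µl, with 30 µl loaded for a Gag blot.

A lost pellet would look like success, so I will also process treated medium spiked with 4 ml of vehicle supernatant. If that lane or the vehicle lane is blank, I will troubleshoot and rerun. If both have bands and the treated lanes have none, I will report release as below detection and accept the lot.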